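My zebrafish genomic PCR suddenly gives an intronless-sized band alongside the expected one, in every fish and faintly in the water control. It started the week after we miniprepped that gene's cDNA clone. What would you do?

I would treat this as contamination from the cDNA plasmid. The size, timing and positive water control all fit, and a real retrocopy would not appear in water. A miniprep contains billions of copies per microlitre, so a trace on a pipette is plenty.

Throw out the open water, buffer, dNTPs, polymerase and working primers, and reorder the primers if the stocks were opened near the plasmid. Wipe benches, racks and pipette exteriors with fresh 10% household bleach, leave it for ten minutes and rinse. Clean the pipette barrels according to the maker's instructions. Ethanol and routine autoclaving do not reliably remove amplifiable DNA. Then set up somewhere the plasmid has never been, using filter tips and borrowed pipettes.

Because the band is stronger in the fish than in the water, the DNA samples or extraction solutions may be contaminated too. One run with fresh reagents will tell you. Include three water controls, a blank extraction with the old solutions, a few existing samples, and a new fin clip extracted with fresh solutions alongside its own blank. If everything is clean, the PCR reagents or equipment were responsible. A band in the old blank implicates the extraction solutions, while one confined to the old samples means they need replacing. If the water is still positive, suspect the primer stocks or workspace.

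Should you want proof, pair a vector primer with a gene primer. A product confirms plasmid, whereas its absence suggests that you are now carrying over the short amplicon.

If the band persists or the samples are irreplaceable, move one primer into an intron so that neither the cDNA nor its amplicon can amplify. I would order that primer today, since it may get you working again before the cleanup does. From now on, keep minipreps and finished reactions away from PCR setup, and store reagents in small aliquots.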